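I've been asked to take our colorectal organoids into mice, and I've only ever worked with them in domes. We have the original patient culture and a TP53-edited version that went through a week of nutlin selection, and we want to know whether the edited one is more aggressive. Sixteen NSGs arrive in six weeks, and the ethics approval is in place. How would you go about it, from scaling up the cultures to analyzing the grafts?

I'd compare subcutaneous grafts, eight mice per line, since they're easiest to learn and measure. They test growth but rarely metastasize, so studying spread would need cecal or rectal implantation, an experienced surgeon and coverage in your approval.

Start by checking identity, mycoplasma and TP53 sequence in both cultures, since many colorectal cancers are already mutant. Nutlin selects for any p53 loss and can bottleneck a culture, so confirm your edit dominates. A mock-edited control is preferable if available.

Split about 1:3 weekly in identical, nutlin-free medium, and freeze backups. Dissociate and count one well early to estimate yield, aiming for 200,000 to 500,000 cells per graft plus 50% spare. Reserve one Matrigel lot and practice with cold gel.

After a week's acclimatization, harvest organoids three days after splitting, using cold recovery solution. Keep them as small fragments, which engraft better, count a dissociated aliquot and freeze another for DNA. Inject 100 µl in half Matrigel with 10 µM Y-27632 through a chilled 25G needle within an hour, randomizing within cages.

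Measure twice weekly, blinded, allowing one to three months for tumors. Make growth rate your primary outcome, analyzed with a mixed model on log volume, and record take and latency. Fix half of each graft with surrounding tissue for H&E, Ki67 and invasion, and freeze half for genotyping. Selection can leave unedited cells behind, so check which cells grew by comparing the edited allele fraction in each graft with the inoculum, using human-specific primers. Confirm any difference between the lines with an independent edit.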